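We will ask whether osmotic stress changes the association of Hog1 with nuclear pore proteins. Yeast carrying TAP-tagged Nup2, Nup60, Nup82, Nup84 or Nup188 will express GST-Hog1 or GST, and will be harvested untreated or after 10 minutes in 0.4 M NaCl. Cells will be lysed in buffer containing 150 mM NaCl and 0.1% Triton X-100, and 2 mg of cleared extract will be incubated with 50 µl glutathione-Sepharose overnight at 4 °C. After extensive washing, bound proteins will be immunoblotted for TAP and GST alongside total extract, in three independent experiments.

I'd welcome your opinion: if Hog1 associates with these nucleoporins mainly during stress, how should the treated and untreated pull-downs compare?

GST-Hog1 should bring down clearly more of each associating TAP-tagged nucleoporin from salt-treated cells, with weak or absent bands from untreated cells. Inputs and recovered GST-Hog1 should be similar between conditions.

An overnight incubation could let nucleoporins stick to GST or the beads, but the GST-only samples undergo the same incubation and washes, both with and without stress. Such sticking would appear in those lanes too, so it would not be mistaken for Hog1-specific enrichment. The design is sound, and a stress-dependent increase over GST alone in three experiments would support induced association, either direct or through other pore components.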